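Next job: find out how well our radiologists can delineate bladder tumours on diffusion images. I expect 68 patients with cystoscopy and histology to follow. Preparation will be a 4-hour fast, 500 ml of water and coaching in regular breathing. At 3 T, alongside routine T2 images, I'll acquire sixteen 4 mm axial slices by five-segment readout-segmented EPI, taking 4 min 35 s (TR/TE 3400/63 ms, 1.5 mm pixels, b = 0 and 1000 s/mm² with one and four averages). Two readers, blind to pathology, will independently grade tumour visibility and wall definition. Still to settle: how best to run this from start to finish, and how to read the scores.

Let's start with the water signal. At b = 1000, urine keeps roughly 5% of its signal and tumour roughly 35%, so we expect bright tumour against a dark lumen.

We then collect that signal over several shots, and motion could scatter it into ghosts or blur. However, the usual navigator corrects shot-to-shot phase errors, the bladder moves little with quiet breathing, and segmentation reduces distortion. Adding roughly 10–25 ml of urine to 300 ml moves the wall about 0.5–1 mm, less than one pixel. Peristalsis may spoil occasional scans, but widespread failure would need repeated shifts of several millimetres, which is unlikely.

What gets left behind? Our sixteen slices cover 64 mm without gaps, which can be less than a full bladder. That is enough for most tumours if we position from T2, adding a second stack for scattered lesions.

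So we can run this as planned and expect good delineation in most patients. We scan before biopsy or resection, give the water about 30–60 minutes beforehand, and confirm moderate filling and coverage. Readers use separate, predefined four-point scales for visibility and wall definition, noting artefacts, and we then match lesions to cystoscopy and histology, keeping missed tumours in the denominator. We report each reader's score distribution, the proportion rated good or excellent, and weighted kappa with raw agreement, because clustered high scores can depress kappa. High scores mean clear delineation with this protocol, with the lowest expected for tiny or flat lesions, while staging accuracy needs its own comparison with histology.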